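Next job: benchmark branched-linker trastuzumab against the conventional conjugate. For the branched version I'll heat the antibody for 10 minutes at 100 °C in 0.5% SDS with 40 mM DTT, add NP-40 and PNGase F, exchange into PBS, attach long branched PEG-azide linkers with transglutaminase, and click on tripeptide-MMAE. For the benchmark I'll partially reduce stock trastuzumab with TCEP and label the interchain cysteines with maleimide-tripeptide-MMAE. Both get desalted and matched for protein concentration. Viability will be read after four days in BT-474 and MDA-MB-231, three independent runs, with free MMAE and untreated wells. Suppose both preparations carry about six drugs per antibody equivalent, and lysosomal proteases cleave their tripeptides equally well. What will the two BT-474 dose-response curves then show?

Let's list what differs between our two tubes besides the linker. Drug load and cleavage match by assumption, but only the branched preparation has been boiled in SDS and DTT. That is the denaturing PNGase F protocol, meant for analysis. It breaks the disulfides between and within chains and unfolds the variable domains that form the HER2 binding site. NP-40 protects the glycosidase from SDS, but neither it nor exchange into PBS will appreciably refold an IgG. We'd be conjugating mostly misfolded, aggregated chains, which can still carry six drugs per antibody equivalent. Matching protein concentration therefore won't match binding activity. The benchmark's mild TCEP treatment leaves its domains folded and its chains associated.

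Could the bulky linkers or deglycosylation themselves weaken binding? On an intact antibody, we'd be modifying Gln295 in the Fc, far from the binding site, so we'd expect a small effect at most, nothing comparable to unfolding.

So we should see two very different BT-474 curves. The conventional conjugate should kill potently, with a midpoint roughly in the subnanomolar range. The branched preparation should be flat or shifted right by orders of magnitude, with any killing at high doses coming mainly from nonspecific uptake or residual free drug, much as in HER2-negative MDA-MB-231. That gap would tell us nothing about linker design. We should instead deglycosylate native trastuzumab with PNGase F at 37 °C overnight, without SDS or DTT, then confirm monomer by size exclusion and comparable HER2 binding before comparing potency.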